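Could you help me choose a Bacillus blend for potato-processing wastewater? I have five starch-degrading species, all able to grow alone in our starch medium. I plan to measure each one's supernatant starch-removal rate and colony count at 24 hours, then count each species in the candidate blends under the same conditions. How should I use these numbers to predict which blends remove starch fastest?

Each rate comes from enzyme accumulated during growth, while each count records the viable cells at harvest. In most of these species, activity levels off or stays flat as counts rise. Multiplying monoculture activity per cell by blend counts therefore gives several times the error of simple addition, even though counts shift in blends.

Add the unweighted monoculture rates: the prediction for A with B is rate A + rate B. This works well for Bacillus species that grow alone. Rank your blends by that sum and take the leaders into wastewater tests.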